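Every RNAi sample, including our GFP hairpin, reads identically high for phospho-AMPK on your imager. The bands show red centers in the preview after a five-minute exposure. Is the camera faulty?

The camera is almost certainly fine. Red centers are the usual software warning for saturated pixels, and five minutes is a long exposure for a strong band. Once pixels reach the detector's maximum, different amounts of protein give much the same reading, so this image can't tell you whether your knockdowns differ from the GFP control. Adjusting the contrast afterwards won't recover that information.

If the membrane is still moist, rinse it in TBST, add fresh substrate and take a series at about 1, 5, 15, 30 and 60 seconds, or use auto-exposure set for intense bands. Keep the saturation highlighting on, and quantify the longest exposure with no red in any band you're comparing. Use the raw file, subtract local background, and normalize to total AMPK or a loading control that is also unsaturated.

If it saturates within a second or two, reduce the binning or switch to a less sensitive substrate. Bands that develop hollow centers or turn brown on the membrane mean there is too much HRP, so dilute the secondary about fivefold further or load half as much next time. It's worth including a twofold dilution series of one lysate on that gel, since a blot can stop responding linearly before the camera saturates.

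Should the bands still match at a short exposure, the similarity may be real. The knockdown might be weak or have no effect, which makes qPCR the next check, or sample handling might have activated AMPK in everything. Snap-freezing live flies without anesthesia and lysing straight into hot sample buffer helps prevent that. If you're driving RNAi in fly neurons, hairpin expression itself may also raise phospho-AMPK, so add a driver-only lane to check, and keep GFP as the baseline for your knockdowns.

I'd only suspect the imager if red patches appear in a short exposure with nothing on a clean tray. In that case, send the image and its settings to whoever maintains the instrument.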